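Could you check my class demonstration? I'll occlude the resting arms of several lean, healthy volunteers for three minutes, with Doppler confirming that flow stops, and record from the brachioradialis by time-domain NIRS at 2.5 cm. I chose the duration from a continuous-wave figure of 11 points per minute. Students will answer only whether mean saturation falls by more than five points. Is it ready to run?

A cuff that lets blood through is the usual concern, but the Doppler will reveal that. What catches my eye is a rate taken from one type of device to plan for another. That misleads when the types differ and the conclusion hangs on the borrowed size. A watering rule made for artificial soil, for instance, can leave earthworms too dry in natural soil that holds its water more tightly.

Your devices may well differ. Time-domain forearm readings fall at about 4 points per minute, so a forecast of 33 points would be far too large. But your students are asked only whether the drop exceeds five. Even a slowish 3 points per minute gives nine, and the typical rate gives twelve, ending near 58%. Either instrument leads to the same answer. Keep the three minutes, subtract each minimum from its baseline, average the drops, and run the class as written.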